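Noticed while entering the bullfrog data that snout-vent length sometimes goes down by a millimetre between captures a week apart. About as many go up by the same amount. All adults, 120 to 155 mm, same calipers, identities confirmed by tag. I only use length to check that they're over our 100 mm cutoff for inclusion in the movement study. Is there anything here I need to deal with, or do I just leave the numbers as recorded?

Leave them as recorded. A millimetre is less than 1% of body length, which is ordinary measurement error on a live bullfrog, given small differences in posture and caliper pressure. Similar numbers of increases and decreases are just what you'd expect when adults barely grow in a week. Your smallest frogs are 20 mm above the cutoff, so it can't affect which animals you include.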